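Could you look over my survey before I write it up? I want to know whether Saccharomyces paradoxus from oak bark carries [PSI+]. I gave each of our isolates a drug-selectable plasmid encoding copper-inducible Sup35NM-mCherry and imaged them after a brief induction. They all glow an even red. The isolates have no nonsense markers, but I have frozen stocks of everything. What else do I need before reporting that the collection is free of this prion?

You need to repeat the imaging with Sup35NM-GFP, or Sup35NM-TagRFP-T if red is essential. In S. cerevisiae, even established [PSI+] strains look mostly diffuse with the mCherry fusion, probably because cleavage releases fluorescent pieces that cannot enter aggregates. I can't say that your species behaves identically, but your isolates are undetermined for now.

1. Put the replacement construct into your isolates, a known [PSI+] strain and a [psi-][pin-] strain. Use S. paradoxus controls if available.
2. Induce them together with 50 µM copper sulfate, just long enough for clear foci to appear in the positive. If none appear, you cannot interpret any negatives.
3. Compare each isolate's fraction of cells with foci against both controls. Tally rings and rods apart, as they suggest new aggregation in [psi-][PIN+] cells.
4. Look for SDS-resistant Sup35 in uninduced cultures by semi-denaturing agarose electrophoresis. This needs no marker, and it matters especially if your controls belong to another species.

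To see whether mCherry fails in your species, image any confirmed positive isolate with both tags.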